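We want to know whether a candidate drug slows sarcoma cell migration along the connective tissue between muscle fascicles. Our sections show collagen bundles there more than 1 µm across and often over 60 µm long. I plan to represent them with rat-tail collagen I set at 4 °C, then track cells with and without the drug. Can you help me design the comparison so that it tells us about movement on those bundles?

Your answer depends first on having the right fibers, and cold-set collagen is likely to undershoot them. Switch to 37 °C gelation with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, which builds long, thick bundles. Check the bottle, because higher molecular weights at equal occupancy give smaller fibers, possibly through viscous slowing. PEG-free gels are finer still.

1. Combine equal volumes of about 400 mg/mL PEG in PBS and 2.25 mg/mL collagen at pH 7.5. After an hour in the incubator, rinse twice with PBS.
2. Compare reflectance images with your sections using one ridge-detection routine. Pilot nearby PEG concentrations, as the dose is estimated and the method has only single-laboratory support.
3. Cast fine-mesh controls using osmotically matched 400 Da PEG.
4. Seed both matrices, apply drug or vehicle, and track migration across independent gel batches.
5. Estimate the drug effect within each matrix, taking the bundled gels as your main result.

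Record stiffness as well. It can rise about fivefold with bundling, so differing drug responses could reflect mechanics as well as fiber shape.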